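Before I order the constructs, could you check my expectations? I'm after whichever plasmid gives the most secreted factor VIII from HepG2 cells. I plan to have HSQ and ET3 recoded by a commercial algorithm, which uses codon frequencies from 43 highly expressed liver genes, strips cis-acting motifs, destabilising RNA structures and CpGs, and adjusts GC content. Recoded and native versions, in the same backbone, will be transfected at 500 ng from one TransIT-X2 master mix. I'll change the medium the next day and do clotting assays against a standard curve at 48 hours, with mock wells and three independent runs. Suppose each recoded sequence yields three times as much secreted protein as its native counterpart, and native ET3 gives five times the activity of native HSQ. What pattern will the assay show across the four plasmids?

Your prediction depends on clotting activity tracking secreted protein, so I'd look at what could separate the two. Synonymous recoding leaves the amino acid sequence unchanged. It can occasionally affect folding, but activity per molecule would have to fall about threefold to erase your gain, which is unlikely. Removing CpGs and changing RNA structure may contribute to expression, but those effects are already included in the increase you've assumed.

Next is the medium. Serum can contribute clotting activity, HepG2 cells secrete coagulation proteins of their own, and factor VIII loses activity while sitting at 37 °C. The mock wells measure the background, and fractional decay should be similar for native and recoded versions of the same protein. Any difference in stability or specific activity between ET3 and HSQ is already contained in your fivefold activity figure. Residual TransIT-X2 could in principle disturb a phospholipid-dependent assay, but the medium change and sample dilution should leave very little, and all four plasmids receive the same amount.

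The remaining concern is assay range, since your samples will span about fifteenfold. If native HSQ sits close to mock, ratios calculated against it will be imprecise, and the strongest sample may run beyond the standard curve. Either could distort the fold changes, but neither is likely to change the winner. Collect equal volumes after the same interval, assay promptly at two or three dilutions, and convert clotting times to activity before subtracting background.

Taking native HSQ as 1, expect recoded HSQ at about 3, native ET3 at about 5 and recoded ET3 at about 15, with mock near baseline. Recoded ET3 will give the shortest clotting time and is the plasmid to choose for the most secreted factor VIII activity, while native ET3 should still modestly beat recoded HSQ.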